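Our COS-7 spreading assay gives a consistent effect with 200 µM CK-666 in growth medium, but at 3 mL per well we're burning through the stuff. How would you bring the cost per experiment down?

Cut the volume first. Assuming you're using six-well plates, move to 24-well plates at 0.5 mL for a sixfold saving, or glass-bottomed 96-well plates at 100 µL for thirtyfold. Keep the coating, cells per square centimetre and DMSO percentage the same, and compare formats side by side once. If you need the larger wells, 1.5 mL is enough for a short assay.

Then try 50, 100 and 200 µM, since 100 is often sufficient. CK-666 can inhibit less completely in serum, so dropping to about 0.1% might lower the dose further, but it also changes spreading and would mean revalidating against DMSO in the same medium.

Buy powder in bulk, freeze single-use DMSO aliquots, and make just 10% more dosing medium than you need. Any pretreatment in suspension can be done in a small volume too.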